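Imaging red-labelled muscle precursors in zebrafish is meant to reveal which fibres they help repair. When the precursors are deliberately killed, however, wounded fibres can briefly redden anyway, probably by taking in released protein. Counting those fibres exaggerates the precursors' contribution.

Nanovials are tiny open particles meant to trap one cell's secreted antibody. During loading they share a liquid, so antibody also reaches vials holding non-secretors unless it is intercepted. In both methods, finding a protein somewhere doesn't establish where it originated.

Exercise.

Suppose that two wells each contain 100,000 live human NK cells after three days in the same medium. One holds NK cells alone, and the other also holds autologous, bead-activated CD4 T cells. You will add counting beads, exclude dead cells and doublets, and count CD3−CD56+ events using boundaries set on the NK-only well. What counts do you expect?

Solution. The gate assumes that proteins stay with their makers, but close neighbours can inherit each other's labels. CD3 corresponds to the red protein or stray antibody, and NK cells to the fibres or vials. Since this label is used for exclusion, its spread lowers the count, falsely suggesting that T cells harm NK cells.

The size must be known from experience. Roughly 6–40% of NK cells acquire CD3 during such contact, so expect about 60,000–94,000 against the control's 100,000. The missing cells probably include those that received help. Excluding CD4 can worsen matters, since NK cells stain dimly for it too. Instead, dye-label NK cells before culture in both wells. Count live, labelled singlets with NK markers, retaining dim CD3 and CD4, and excluding only events as bright as neighbouring T cells.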